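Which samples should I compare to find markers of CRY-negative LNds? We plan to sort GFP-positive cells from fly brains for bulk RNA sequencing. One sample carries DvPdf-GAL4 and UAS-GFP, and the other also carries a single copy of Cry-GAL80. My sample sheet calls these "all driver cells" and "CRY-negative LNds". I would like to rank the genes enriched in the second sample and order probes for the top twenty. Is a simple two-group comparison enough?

Best answer: Fix the second sample first, because it will contain PDF neurons. GAL80 repression varies with driver and cell type, and can fall short of what promoter patterns or protein staining suggest. Here it removes the fifth s-LNv and CRY-positive LNd, while PDF-positive s-LNvs stay green despite containing CRY. Their transcripts could therefore appear among your "LNd markers". Add Pdf-GAL80, which blocks this driver in PDF neurons. Before sorting, image that genotype beside siblings without GAL80, co-staining for PDF and PER. Confirm that CRY-negative LNds remain, since their retention is less firmly documented.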